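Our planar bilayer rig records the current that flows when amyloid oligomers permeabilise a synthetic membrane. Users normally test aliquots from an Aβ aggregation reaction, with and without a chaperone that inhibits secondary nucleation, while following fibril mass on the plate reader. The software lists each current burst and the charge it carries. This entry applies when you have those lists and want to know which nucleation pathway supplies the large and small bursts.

A burst occurs only when an oligomer has formed and is still active. A chaperone can therefore erase primary products by neutralising them while only partly reducing secondary ones, so sensitivity alone cannot identify origin.

1. Count large and small bursts separately, diluting until they rarely overlap. Pooling conceals different origins.

2. Compare reactions at their own half-times. Suspect neutralisation if suppression exceeds the kinetic prediction or is complete, because blocking fibrils should spare primary production.

3. Follow each class from early lag to plateau at several concentrations. Secondary products should rise with fibrils, whereas a substantial earlier rise suggests primary formation.

4. Add about 2% seeds and confirm that the lag largely disappears. This bypasses primary nucleation, so secondary products should dominate.

5. Try a chemically unrelated secondary-nucleation inhibitor, since it is less likely to neutralise the same species.

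6. Add the chaperone to preformed aggregates and recount both classes. Loss here reveals action after formation, without proving binding.

7. Report origin as unresolved unless the tests agree. The supporting evidence comes from Aβ42 in vesicle assays, so verify each expectation on this rig.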